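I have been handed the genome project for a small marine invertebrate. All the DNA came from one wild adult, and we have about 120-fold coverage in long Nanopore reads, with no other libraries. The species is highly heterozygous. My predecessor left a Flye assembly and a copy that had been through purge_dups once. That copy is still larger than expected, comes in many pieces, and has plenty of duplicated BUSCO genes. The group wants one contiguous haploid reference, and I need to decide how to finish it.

I should use the flagged haplotigs to remove reads, then assemble again from scratch. Where the haplotypes diverge, the graph forks, so Flye writes the locus twice and breaks the contig. Another purge might delete a copy, but the break would stay. With one allele's reads gone, Flye has a chance to run straight through.

I can afford this, since half my coverage is still 60-fold and nobody needs both haplotypes. My plan is as follows.

1. I will note size, contig N50, and complete and duplicated BUSCO percentages for both existing assemblies.
2. I will flag haplotigs in the unpurged draft with purge_dups.
3. I will align the current reads with LAST and last-split to the whole assembly. The haplotigs must stay in so that both alleles compete for each read.
4. I will drop reads assigned to haplotigs and keep everything else, even unaligned reads. Split reads will go if most of their aligned bases lie in haplotigs, a sensible but untested rule.
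5. I will give the survivors to Flye for a fresh assembly.
6. I will repeat until no haplotigs are flagged, saving and scoring every round. Each time I must reset the cutoffs from the coverage histogram, because filtered regions now sit near half depth without being redundant.
7. I will pick the best balance of contiguity and low duplication, which may come before the final round, and then polish.

Any round that loses appreciable completeness is out. I will judge that against the draft and close relatives under identical BUSCO settings. I will also map the unfiltered reads to my choice, expecting full depth except in hemizygous sex-specific regions or where alleles are too divergent to align.

The product will be a mosaic of the two haplotypes. Evidence for this approach is thin, with no benchmark against purging plus scaffolding, so my predecessor's purged copy is the baseline I have to beat.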